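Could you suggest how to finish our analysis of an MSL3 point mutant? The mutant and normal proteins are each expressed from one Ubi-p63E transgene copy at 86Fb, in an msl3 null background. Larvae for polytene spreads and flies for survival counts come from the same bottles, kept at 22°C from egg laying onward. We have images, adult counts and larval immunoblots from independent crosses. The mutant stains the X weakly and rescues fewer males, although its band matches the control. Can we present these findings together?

Yes, you can. With this promoter I would hesitate if the spreads came from 18°C cultures and the counts from 25°C cultures, because the cooler animals can contain more transgenic protein. The two assays might then describe different doses. Your animals all developed in the same bottles at 22°C, so that difference cannot arise, and you need no temperature series.

Go ahead with the ordinary analysis. Code the slides so that the scorer does not know the genotype, and use images taken with identical settings. For each nucleus, divide the background-corrected X signal by the autosomal signal, then average within each larva.

For survival, divide the number of rescued males by the number of sisters of the corresponding genotype in each cross. Compare mutant and control with confidence intervals, using independent crosses as the replicates.

Show the immunoblot alongside, after confirming that the bands are unsaturated. With copy number, site and abundance matched, you can reasonably report that the mutation impairs both X localization and male rescue.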